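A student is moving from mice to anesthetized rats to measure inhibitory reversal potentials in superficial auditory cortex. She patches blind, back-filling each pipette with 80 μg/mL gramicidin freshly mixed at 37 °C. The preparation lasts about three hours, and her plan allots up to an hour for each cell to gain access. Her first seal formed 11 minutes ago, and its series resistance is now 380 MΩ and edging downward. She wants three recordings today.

In living mouse cortex, patches made with this warm, fresh mixture perforate within about 10 minutes if they are going to work. Those still above 100 MΩ then reportedly never become usable.

**1. What should she do with this cell?**

She should take a new pipette and try another, treating the mouse deadline as provisional. A gentle decline is poor grounds for spending 49 more minutes, over a quarter of her session.

**2. How should she judge the next one?**

She should time it from gigaseal and apply a −10 mV step every half minute. Dividing 10 by the peak transient in nA gives series resistance in MΩ. A plateau under 100 MΩ means she can begin, while a higher reading at 10 minutes means she moves on.

**3. How can she tell whether that deadline suits rats?**

It comes from limited experience in mice, so she should plot every attempt's time course. Widespread failure calls first for new solution. If good patches only just qualify, she should follow a few slower ones and allow longer only if they yield usable recordings.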